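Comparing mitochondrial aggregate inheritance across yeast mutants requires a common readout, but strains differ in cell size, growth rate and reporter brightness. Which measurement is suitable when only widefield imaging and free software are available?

Use the bud's share of aggregate fluorescence divided by its share of mitochondrial fluorescence, measured in each mother and bud pair with a soluble red matrix marker. Each share is bud signal over the total for the pair, so overall brightness largely cancels and the marker corrects for how much mitochondrion the bud received. A value of 1 means proportional inheritance, and lower values mean retention in the mother.

- Take unsaturated z-stacks at about 0.4 µm steps, subtract background and measure sum projections in Fiji, since maximum projections don't preserve total intensity.
- Outline cells with Cellpose or YeaZ and check the pairings by eye. Define foci relative to each cell's diffuse mitochondrial signal, using one rule throughout.
- Handle growth rate by comparing the same stage, such as buds at half to two thirds of the mother's diameter, after shutting off the reporter if possible.
- Measure about 100 aggregate-containing pairs per strain in each of three experiments, and compare experiment means, as individual pairs will often score zero.

Plot the index against total brightness as a check, because expression can alter aggregation itself. If there is a trend, compare strains over their shared range. The index also doesn't correct for mitochondrial shape. If your panel includes dnm1Δ, its nets can concentrate matrix aggregates and mask a retention defect, so add dnm1Δ fzo1Δ, which lacks both fission and fusion but stays tubular.

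Without a red marker, normalize to the bud's share of cell volume. If haze defeats intensity measurements, use its share of the foci count.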